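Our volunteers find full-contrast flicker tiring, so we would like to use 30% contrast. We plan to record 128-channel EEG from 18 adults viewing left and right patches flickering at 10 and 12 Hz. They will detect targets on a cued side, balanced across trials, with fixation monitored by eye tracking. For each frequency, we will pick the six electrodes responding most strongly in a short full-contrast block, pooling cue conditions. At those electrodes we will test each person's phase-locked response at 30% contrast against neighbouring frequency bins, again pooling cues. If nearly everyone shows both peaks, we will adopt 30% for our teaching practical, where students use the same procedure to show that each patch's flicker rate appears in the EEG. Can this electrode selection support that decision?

Choosing the best six of 128 electrodes raises the possibility of selecting noise and then finding it again. Here, however, selection uses a full-contrast block and testing uses separate data at 30%, so chance fluctuations do not carry over. Full contrast might favour a somewhat different scalp distribution or cause some adaptation, but either would tend to weaken the measured response at 30%. Neither would manufacture a success.

The flicker rates also fall within the alpha band, so the selection could favour electrodes with strong spontaneous alpha, which would persist between blocks. But spontaneous alpha has no consistent phase relative to the flicker and spreads across neighbouring bins. Phase-locked averaging reduces it, and the local comparison accounts for much of what remains. It is a poor explanation for narrow peaks at both 10 and 12 Hz in nearly everyone. Nor can one patch supply the other's peak through a harmonic, since neither rate is a multiple of the other.

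The cue boosts the attended response as well as keeping volunteers engaged, but sides are balanced and pooled at both stages, and no attention effect is being claimed. Targets evoke their own responses, though these are spectrally broad, and eye tracking covers the possibility that people look directly at the patches.

The remaining issue is whether success would transfer to the classroom. Individually chosen electrodes would flatter a practical that used one fixed site, but the students will follow the same procedure, including selection. The pilot therefore measures what they need, namely how often an individual shows both peaks under those conditions, and near-universal success among 18 adults is reasonable evidence for a teaching exercise.

The electrode selection can support the decision. The pilot should proceed as planned, with 30% contrast adopted if nearly everyone shows both peaks.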